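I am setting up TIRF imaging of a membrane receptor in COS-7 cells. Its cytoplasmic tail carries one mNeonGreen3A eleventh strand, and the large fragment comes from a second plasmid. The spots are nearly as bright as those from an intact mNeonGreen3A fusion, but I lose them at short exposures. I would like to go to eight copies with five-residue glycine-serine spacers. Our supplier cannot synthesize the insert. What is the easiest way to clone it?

Successive BglII/BamHI ligations will double the repeats, leaving a glycine-serine junction within the spacer. But change the repeating unit first. Although the native strand performs well alone, multiplying it buys very little light. Structure prediction suggests, without proving, that the copies bind each other and become unavailable to the large fragment.

Cut every copy back to positions 1–13. The discarded aspartate and two methionines matter little to the barrel, and those methionines join the predicted sticky cluster. Build versions ending in one or two added aspartates, both with and without tyrosine replacing phenylalanine 12. Retain your spacers.

Test the candidates as arrays on H2B, with an equally long native array as the control. Put a reference fluorophore on the tag transcript and another marker with the large fragment. Transfect a fourfold excess of large-fragment plasmid, holding total DNA constant. Choose by median green signal divided by reference in marker-positive cells.

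Finally, move the best array onto your receptor and inspect strongly expressing cells for aggregates, which could pass for bright receptor spots.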